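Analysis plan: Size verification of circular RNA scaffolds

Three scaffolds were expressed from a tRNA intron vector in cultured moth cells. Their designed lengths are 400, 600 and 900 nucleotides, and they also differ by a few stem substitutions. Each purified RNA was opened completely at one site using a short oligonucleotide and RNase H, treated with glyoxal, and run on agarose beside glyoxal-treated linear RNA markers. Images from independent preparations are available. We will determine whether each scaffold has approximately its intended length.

The standard analysis converts migration distance to length, and its weakness is that shape can also affect migration. That matters for intact small circles in urea, where residual structure may let a few substitutions slow a band without any change at the junction. Here the circles have been opened and glyoxal prevents base pairing. Samples and markers are both unfolded linear chains, so we will use standard sizing.

1. For each gel, we will measure distances from the wells to the band centers.
2. We will fit log10(length) = a + b × distance to the markers, using a linear range that brackets the samples.
3. We will calculate each scaffold's length from that fit and report the mean and range across preparations.
4. We will compare these estimates with the designs, allowing for marker scatter and the few nucleotides that RNase H may remove.

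A slower band will be interpreted as a longer RNA. Agreement within the gel's resolution will count as confirmation of approximate size. Junction sequencing is unnecessary for this conclusion, which makes no claim about exact splice positions.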